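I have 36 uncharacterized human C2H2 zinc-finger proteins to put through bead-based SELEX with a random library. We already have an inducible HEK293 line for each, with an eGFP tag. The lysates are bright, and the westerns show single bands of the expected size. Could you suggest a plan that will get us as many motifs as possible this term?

Make the proteins in wheat germ extract first. Expect motifs for roughly half, against about one in six from human lysate and one in ten from E. coli-based translation. Those odds are approximate, so compare a few matched constructs in one batch. Clone into an SP6 vector with N-terminal eGFP, and allow 5 µL of coupled transcription-translation reaction per selection per cycle. A native host does not ensure success, and failed preparations often glow and blot just as well as successful ones. Judge by reproducible motif enrichment, and keep your lines for rescuing failures.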